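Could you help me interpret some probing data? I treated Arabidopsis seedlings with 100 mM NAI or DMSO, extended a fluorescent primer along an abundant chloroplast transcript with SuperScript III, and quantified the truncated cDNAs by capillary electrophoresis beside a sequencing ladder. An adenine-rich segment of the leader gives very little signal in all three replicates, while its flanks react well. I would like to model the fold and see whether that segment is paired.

Your signal comes from truncated cDNAs, which means you are counting reverse-transcription stops. Adenine can be misleadingly faint when TGIRT-III reads NAI adducts as mutations, but your measurement involves no such conversion. Flexible adenines generally respond strongly to NAI in stop assays, so the ordinary analysis applies.

Align the peaks to the ladder, remembering that extension stops one nucleotide before the modified position. Integrate them, correct for signal decay, and subtract the scaled DMSO trace. Mark positions with strong stops in the control as missing. Normalize all four bases together, for example by setting aside the top 2% of values and dividing by the mean of the next 8%. Then supply the profile to your folding program with the adenines included.

Read the reproducibly quiet segment as constrained and probably paired, particularly if the model offers a partner strand that is also quiet. As with any probing in cells, a bound protein could protect it too, and probing deproteinized RNA would help you tell the difference.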